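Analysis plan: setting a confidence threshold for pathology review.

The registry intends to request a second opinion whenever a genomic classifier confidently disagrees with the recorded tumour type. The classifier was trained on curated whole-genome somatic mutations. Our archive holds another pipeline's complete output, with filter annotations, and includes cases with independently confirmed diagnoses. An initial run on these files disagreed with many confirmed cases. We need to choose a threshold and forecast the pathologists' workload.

We will explain the disagreement before choosing a threshold. Simply raising the cutoff assumes that false calls make predictions uncertain. One systematic artefact could instead steer many tumours towards the same wrong label and account for most of the lost accuracy.

1. We will divide confirmed cases into development and held-out sets. With the model frozen, we will measure development accuracy on unfiltered calls (U) and fully filtered calls (F), averaging repeated runs if mutations are subsampled.

2. If F clearly exceeds U, we will compare 96-class trinucleotide spectra among failed, passing and training calls of the same tumour type. Classes will be ranked by excess, with priority for those elevated in unrelated cancers.

3. We will examine the flanking sequence of the leading classes, especially for single-base repeats.

4. Each candidate will be removed alone, using filter annotations or repeat context to protect real mutations. All other failed calls will stay. From the new accuracy (R), we will calculate the share recovered as (R − U) / (F − U). This is the decisive measurement, since abundance alone does not establish harm.

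5. The strongest candidate will be retested in the held-out set, alongside removal of equally many failed calls from other classes. If none stands out, we will remove candidates cumulatively.

A single artefact may explain about four-fifths of the gap. Support for that estimate is limited, and errors spanning many classes, such as germline contamination, may behave differently. We will therefore report our own share and send any confirmed artefact to the pipeline's maintainers.

The threshold and workload forecast will be derived from fully filtered calls, as will live referrals, because targeted removal leaves some damage. Any shortfall persisting after filtering will be investigated separately for caller or population differences. We will not rely on a replacement architecture to solve the problem.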